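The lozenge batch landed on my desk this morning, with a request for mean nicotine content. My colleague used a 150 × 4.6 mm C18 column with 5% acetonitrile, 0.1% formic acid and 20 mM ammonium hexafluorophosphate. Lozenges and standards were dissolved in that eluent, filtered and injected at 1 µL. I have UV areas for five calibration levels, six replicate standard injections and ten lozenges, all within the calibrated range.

Ordinarily I'd read content off the calibration line, which can mislead if the injection itself distorts the peaks. That can happen with just a microliter of methanolic nicotine when hexafluorophosphate is down around 5 mM. These samples are in the eluent itself, at 20 mM, so the concern doesn't apply. I'll do the routine suitability check on the replicates, fit area against concentration, and calculate each concentration as (area − intercept)/slope. Multiplying by preparation volume and any dilution gives milligrams per lozenge, and I'll report the mean and standard deviation.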